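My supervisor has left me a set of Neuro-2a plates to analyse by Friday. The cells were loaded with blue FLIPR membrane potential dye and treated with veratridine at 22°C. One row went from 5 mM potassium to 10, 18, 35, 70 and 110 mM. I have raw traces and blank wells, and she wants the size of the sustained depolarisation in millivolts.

My first instinct is Goldman-Hodgkin-Katz, but nobody has measured these cells' permeabilities. Guessing too high for sodium or chloride could halve my answer without spoiling the fit.

I'll use Nernst on the four steps above 10 mM. After blank subtraction, I'll take each plateau over its baseline, F/F0, and fit ln(F/F0) = a + b ln(K/5). Veratridine's effect is then (25.4 mV/b) × ln(F/F0).

What am I assuming? Potassium has to be in charge of the voltage throughout those steps, which isn't a safe bet even for HEK cells. If it is, I might be only about 10% off a clamp measurement, though support for that figure is slim and may not extend to Neuro-2a.

So Friday's report hangs on −b, the dye's apparent charge, being close to −0.7. With b at 1 or beyond, I'd suspect I was understating the effect. With b clearly beneath 0.6, the cells may be depolarising less than predicted, leaving me too high by twofold or more. Then she gets fluorescence ratios until we've checked with an electrode.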